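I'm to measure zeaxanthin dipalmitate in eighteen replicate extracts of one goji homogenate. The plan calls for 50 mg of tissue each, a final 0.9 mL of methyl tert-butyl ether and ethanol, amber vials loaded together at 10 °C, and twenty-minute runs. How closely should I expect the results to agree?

They'll be replicates in everything except time spent cold. A temperature step that nobody questions can strip out one sensitive component and leave the rest convincing. Boiling does that to the bacterial protein ComFC, possibly by aggregation: its band vanishes from a blot while the control stays.

My unquestioned step is the tray, and my sensitive component is a very apolar ester. I should expect a downward slide and a low mean, which I might blame on sloppy extraction. At roughly 11% lost per hour, probably to crystallization, the last vial could read half the first.

The signal is stable at 20 °C, so I'll reset the tray to that and extract with 0.1–0.2% butylated hydroxytoluene against oxidation. First I'll inject one extract hourly for six hours to check for drift.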